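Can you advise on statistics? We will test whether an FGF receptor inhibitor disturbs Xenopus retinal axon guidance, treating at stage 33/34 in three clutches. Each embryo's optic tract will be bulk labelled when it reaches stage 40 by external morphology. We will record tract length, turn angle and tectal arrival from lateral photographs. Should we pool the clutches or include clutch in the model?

Most people would worry about general developmental delay, but you are matching embryos by stage, which addresses that.

My concern is that all your variables can be set by the best performers in a population. Such measures level off long before everything is working. Bees, for instance, can respond as reliably to a poorly learnt odour as to a well learnt one, probably because a strong test scent needs little memory to trigger a response.

Similarly, a modest contingent of axons can produce a normal length, angle and arrival while many others stall at the mid-diencephalic turn. Whether your drug does this needs checking, but if it does, either analysis could wrongly report no effect.

Settle the response variable first. For every well-filled brain, have a blinded scorer divide the tract's greatest width beyond the turn by its width at the turn. Use zero if axons reach the turn but none pass, and tally tracts that fall short of it separately. Then compare this ratio between treated embryos and sibling controls as your primary test for stalling, with clutch as a blocking factor.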